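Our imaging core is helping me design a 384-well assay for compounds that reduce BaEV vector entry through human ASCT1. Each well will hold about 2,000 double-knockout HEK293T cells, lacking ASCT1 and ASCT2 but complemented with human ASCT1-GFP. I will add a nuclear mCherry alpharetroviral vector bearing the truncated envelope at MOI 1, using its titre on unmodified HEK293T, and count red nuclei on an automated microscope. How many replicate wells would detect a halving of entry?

Settle the number of red nuclei per untreated well first, because many wells may contain none. Unmodified HEK293T cells take up BaEV vectors mainly through ASCT2. Entry through human ASCT1 is hundreds of times weaker, and even MOI 3 gives only about one positive per thousand cells. That is around two events among 2,000 cells, whichever instrument counts them.

VSV-G would solve a plain delivery problem, but it bypasses the route you want to inhibit. Keep it as a control and proceed as follows.

1. In larger wells, dose complemented, unmodified and double-knockout cells with a single BaEV stock at MOI 0.1, 1 and 3. Add mock and VSV-G conditions.
2. On day 3, score at least 100,000 cells per condition by flow cytometry, and image matched wells to confirm that the microscope agrees.
3. Compare titres where the response is unsaturated. Comparable values let you dose from the complemented line's titre. Poor VSV-G delivery calls for a look at cell health or a general block. A deficit confined to BaEV tells you how much signal you lack, though it does not reveal why.
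4. For that last case, centrifuge the plates with vector at MOI 3, at 1,200×g and 23 °C, for 2 hours. Entry rises several-fold, but so can misleading signal from background. Put double knockouts through the same spin and subtract their fraction.
5. Divide the events you want by the net fraction. For 100 events at a hypothetical 0.3%, you need about 33,000 cells, or 17 of your wells, per condition. Background and well-to-well variation will push that higher.

Pooling wells is a counting estimate that still needs validating as an assay. Switching to syncytia would answer another question, since overexpressed ASCT1 drives strong fusion even while vector entry is poor.

Choose the plate format from the measured fraction, and move to larger wells and fewer compounds if 384-well plates cannot supply the events.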